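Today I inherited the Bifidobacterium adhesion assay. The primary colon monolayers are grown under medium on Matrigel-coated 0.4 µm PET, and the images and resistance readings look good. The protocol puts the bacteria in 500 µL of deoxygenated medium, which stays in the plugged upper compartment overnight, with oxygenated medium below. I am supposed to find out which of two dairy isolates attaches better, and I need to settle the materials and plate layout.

Do I need a different support? I know that colonic sheets on these membranes can fall apart at an anaerobic air-liquid interface, where they are fed only from below, and that bacteria make it much worse. That would call for 8 µm PET with a dried collagen film. But my cells have half a milliliter of medium above them throughout. This is submerged culture, for which the standard membrane is suitable, so I will keep it.

What I need is a fair adhesion comparison. I will harvest both isolates at the same growth phase, match their doses, and plate the inocula to confirm them. Each run will include both isolates and uninoculated inserts from the same cell batch, with the usual oxygen, resistance, and coverage checks.

In the morning I will wash every insert identically, release the attached bacteria, and plate dilutions anaerobically. I will count the unattached bacteria too, since faster overnight growth could masquerade as better adhesion. Then I will compare attached fractions across independent runs.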